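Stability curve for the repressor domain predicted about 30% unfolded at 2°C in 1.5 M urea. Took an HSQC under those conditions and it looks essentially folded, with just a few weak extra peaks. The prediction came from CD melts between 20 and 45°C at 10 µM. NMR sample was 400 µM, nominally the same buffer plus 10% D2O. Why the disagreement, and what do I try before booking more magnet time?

My best bet is that the extrapolation overestimates cold unfolding. You're 18°C below your data, where errors in ΔCp matter, and going from 30% to 5% unfolded takes only about 1.1 kcal/mol. If the domain dimerises, though, suspect concentration first, since a fortyfold increase could easily explain this. The D2O probably stabilises it only slightly. Less likely, two-state behaviour may fail in the cold, which can make apparent ΔG plateau instead of falling.

Before booking, I'd do the following:

- Run a CD urea titration at 2°C and 10 µM in the exact NMR buffer, equilibrated at least overnight. If it's mostly folded at 1.5 M, add 10 and 15°C, and refit with the cold points if all follow one curve. If they plateau above the extrapolation beyond measurement and prediction error, report them but fit only the warmer range, since they would bias ΔCp low.
- Compare 10 and 400 µM at 2°C in 1.5 M urea, using a 0.1 or 0.2 mm cell for the concentrated sample. More structure per residue at 400 µM suggests self-association and calls for an oligomer model.
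- Check the NMR sample's urea by refractive index, since adding protein and D2O may have diluted it. Check its cold pH and the probe's temperature calibration too.
- Integrate the existing peaks. Weak extras around 8 to 8.5 ppm may be the unfolded state, and exchange broadening or unequal relaxation can distort apparent populations.

Return to the magnet with urea at the midpoint measured by CD at your NMR concentration. Use a longer recycle delay, and take a high urea sample to identify the unfolded peaks.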